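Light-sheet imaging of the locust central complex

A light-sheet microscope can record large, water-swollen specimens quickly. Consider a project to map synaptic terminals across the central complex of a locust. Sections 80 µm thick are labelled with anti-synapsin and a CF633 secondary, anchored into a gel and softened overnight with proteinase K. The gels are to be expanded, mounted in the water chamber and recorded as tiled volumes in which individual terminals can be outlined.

All the dye in this preparation goes in before gelation and proteolysis, and none is replaced. What survives is diluted by the cube of the linear expansion, so tripling the dimensions leaves at most one twenty-seventh of the starting concentration. A light sheet limits bleaching, but cannot restore missing label.

The remedy is to immunostain the digested gel again while it is still unexpanded. This is easily dismissed because the protease cleaves antigens, yet enough epitopes or antibody fragments can persist to give a markedly stronger image.

After PBS washes, the gel receives its original primary treatment, typically anti-synapsin at 1:50 for two days at 4 °C in PBS containing 0.2% Triton X-100 and 2% goat serum. It is washed and spends two further cold days in secondary at 1:250 with 1% goat serum in PBS. Washing and six 15-minute water exchanges complete the preparation.

The improvement has not been quantified and may not hold for other epitopes or harsher digestion. Check it by comparing restained, once-stained and no-primary gels at identical settings and depths, multiplying background-subtracted means by each gel's expansion factor cubed.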